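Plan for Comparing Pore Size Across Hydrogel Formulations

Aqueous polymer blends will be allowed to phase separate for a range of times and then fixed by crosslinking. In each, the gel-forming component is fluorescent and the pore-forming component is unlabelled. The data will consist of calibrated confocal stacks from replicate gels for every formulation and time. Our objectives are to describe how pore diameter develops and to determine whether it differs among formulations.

The chief risk to this comparison is fluorescent matrix left as droplets within coarsened pores. Ordinary distance-transform sizing measures the room between bright objects, so it understates wall spacing whenever these are present, however good the segmentation. A droplet of diameter d at the middle of a round pore of diameter D lowers the inscribed diameter to (D − d)/2, and local thickness is also biased downward. Because droplets may arise in a single formulation, we will count them as pore space before drawing comparisons.

First, we will survey pore interiors at all depths and in all conditions, concentrating on the longest separation times. If none contains inclusions, no correction will be made.

Second, stacks will be corrected for depth-dependent fading and segmented. These untouched masks will supply the phase fractions.

Third, connected matrix regions will be identified in 3D, as struts of a bicontinuous network resemble droplets in section. Regions wholly within pore space will be marked, and those reaching a stack face will be decided by inspection.

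Fourth, verified droplets will become pore voxels in a separate mask, and their share of the volume will be tabulated.

Fifth, both masks from every gel will undergo the same calibrated analysis. We will report mean local thickness, a volume-weighted mean diameter.

Sixth, an analyst will measure full pore widths manually, overlooking droplets, in affected stacks and in clear ones, which will establish any systematic offset. Evidence for the correction is thin, so these widths will serve as its validation. They will also be reported, identified as manual, wherever droplets cannot be resolved from walls.

Seventh, if pores exceed the imaged depth, we will collect deeper stacks or adopt in-plane widths across the study.

Finally, both sets of diameters will be plotted against separation time. Any formulation that abruptly trails the others will be reinspected, and a deficit found only before correction will be ascribed to droplets.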